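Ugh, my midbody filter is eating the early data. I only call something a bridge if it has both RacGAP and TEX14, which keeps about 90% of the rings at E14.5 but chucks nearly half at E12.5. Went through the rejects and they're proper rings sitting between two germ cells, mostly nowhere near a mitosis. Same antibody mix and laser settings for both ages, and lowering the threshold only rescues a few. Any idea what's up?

Your filter is most likely selecting for mature bridges. RacGAP is there from cytokinesis, while TEX14 builds up afterward, so many E12.5 bridges don't have it yet. Requiring both can mimic a near doubling of connectivity by E14.5.

Split the rejects by missing marker. If they're mostly RacGAP-only, that fits, though midbody remnants can linger well after mitosis. Check a subset with a membrane marker for an open channel through the ring. If they're TEX14-only, or failures increase with depth, suspect staining, and process both ages together with longer antibody incubation.

At both ages, hide TEX14 and count RacGAP rings joining two germ cells in 3D, flagging any with a tubulin-rich midbody bundle. Then score TEX14 as absent, partial or complete, counting partial as positive because it starts out patchy. Report bridges per germ cell for abundance and the TEX14-positive fraction for maturity. Staining can't prove that every RacGAP-only ring is open or will persist, so if continuity stays uncertain, call them candidate bridges.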